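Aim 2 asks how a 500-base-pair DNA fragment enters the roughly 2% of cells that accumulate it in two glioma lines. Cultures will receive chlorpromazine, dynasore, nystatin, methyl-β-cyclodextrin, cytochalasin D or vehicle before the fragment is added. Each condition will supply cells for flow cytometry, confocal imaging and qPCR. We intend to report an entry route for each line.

Comparing bulk qPCR with vehicle would ordinarily settle this, but slight membrane damage among the other 98% of cells could outweigh all genuine uptake. We will therefore qualify every dose separately in each line, because damaging drugs differ between cell types.

We will measure the competent fraction, f, after protease stripping and confirm internal localization by confocal imaging. An impermeant dye present during DNA exposure will give the newly leaky fraction, d. Probe brightness will give k, the DNA per leaky cell relative to a competent cell. The treated-to-control ratio is approximately the proportion of uptake remaining plus kd/f. To detect a halving, we will require kd/f below 0.1, meaning d below 0.2% if k is 1. Otherwise we will change drugs or sort intact cells.

Qualifying samples will receive DNase and then proteinase K before qPCR against a genomic reference. These safeguards are reasoned but unvalidated, so we will also check for rising DNA-positive counts and fluorescence across unrelated channels. Large increases will be reported as probable damage, with the pathway untested. Assigning a route will require reproducible decreases with independent inhibitors.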